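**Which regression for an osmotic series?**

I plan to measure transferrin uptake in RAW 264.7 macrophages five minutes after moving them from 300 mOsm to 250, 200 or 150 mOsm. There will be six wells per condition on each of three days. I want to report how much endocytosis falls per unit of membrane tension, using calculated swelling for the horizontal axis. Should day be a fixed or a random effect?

**Best answer**

Look at that axis before choosing a model. It converts an imposed dose into an internal response by a smooth formula. A system that compensates may instead give a flat stretch followed by a rise, so points that you plot far apart can really coincide. Calculated swelling would then exaggerate your tension range. Uptake would seem too insensitive to tension, or a slope caused by something else would be assigned to it.

Tension and dilution can part company like this in stimulated HL-60 cells. They can retain their tether force and polarity at 140 mOsm, yet tighten and lose polarity at 70. The cause is unresolved and the literature is mixed, so your macrophages need their own check.

Extend the series toward 75 mOsm, and measure tether force F in the same cells before and five minutes after the change. Calculate apparent tension as F²/(8π²B), stating the bending rigidity B that you assume. Once you have doses that demonstrably raise it, regress uptake on those measured tensions, with day as a fixed blocking factor.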